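A hasty reader of sequencing results will think there is far more bacterial DNA than there is. In a mostly mammalian sample, reads that fail to match the host get called bacterial. But repetitive host DNA lands in that remainder too, exaggerating coverage and even assembling into false plasmids.

Now consider grass in outdoor pots. Add up the soil fungi labelled plant pathogens, and clipping may seem to ease disease pressure on the grass. Yet one fungus, probably a parasite of overlooked moss, can drive the difference. Both bins hold more than we take their labels to mean.

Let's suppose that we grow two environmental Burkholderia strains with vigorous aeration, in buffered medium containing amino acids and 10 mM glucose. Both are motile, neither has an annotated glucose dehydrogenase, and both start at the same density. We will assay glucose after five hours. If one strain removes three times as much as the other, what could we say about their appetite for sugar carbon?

Our bin is labelled "consumed", and we fill it with everything the assay can no longer find. What corresponds to the host repeats, or that stray fungus? It is glucose oxidized to gluconate, whose six carbons are still in the broth. The apparently hungrier strain might just be the faster oxidizer, with both growing on amino acids. We would have only upper bounds, and true consumption could be near zero.

You may object that the enzyme isn't in the annotation. Burkholderia can do this regardless, setting aside as much as nine tenths of its glucose and using it later. So measure glucose and gluconate together across the growth curve, including any 2-ketogluconate. Multiply the drop in their sum by six, and rank the strains on that.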